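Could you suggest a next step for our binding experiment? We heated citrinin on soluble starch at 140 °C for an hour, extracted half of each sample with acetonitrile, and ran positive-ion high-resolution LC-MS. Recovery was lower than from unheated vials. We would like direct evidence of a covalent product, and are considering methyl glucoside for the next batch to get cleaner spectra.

Stay with starch. Methyl glucoside tends to make citrinin vanish without providing conjugates you can identify. Your remaining material is more useful, although anything bound must be cut free of the long chains first.

Suspend 100 mg in 2 mL water, add 100 µL heat-stable α-amylase, and incubate for 30 minutes at 95 °C. Treat separately heated starch and citrinin identically. Once cool, transfer 200 µL supernatant into 800 µL acetonitrile, centrifuge for 10 minutes at 15,000 g, and bring to 40% acetonitrile with water for reversed-phase analysis.

Build your search around citrinin + sugar − H₂O − CO₂, since very little ester is seen intact. Your main target is m/z 369.1544, followed by 531.2072 and possibly 693.2600. Expect several isomers eluting earlier than the toxin.

Require agreement within 5 ppm, a signal above twice the starch control, and nothing in the citrinin control. Then check MS/MS for 207.102. Describe any matches as putative, since NMR confirmation is lacking, and do not equate your lost recovery with the amount bound.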